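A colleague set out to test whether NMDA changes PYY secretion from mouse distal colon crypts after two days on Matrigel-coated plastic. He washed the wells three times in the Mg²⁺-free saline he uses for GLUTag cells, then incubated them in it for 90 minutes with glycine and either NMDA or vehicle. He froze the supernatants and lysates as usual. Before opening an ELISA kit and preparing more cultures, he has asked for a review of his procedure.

Most people would start by dropping magnesium, as he did, since it blocks NMDA channels at resting potentials. Unfortunately, established crypts can detach rapidly in that buffer. Its calcium is no safeguard, probably because integrins need Mg²⁺ to bind matrix, and success with GLUTag cells says nothing about crypts. Loss during his washes would weaken the signal, while loss during incubation could inflate percentage secretion. This behavior has been observed but never given a safe threshold, so he should validate the following changes on his own cultures before spending the kit.

1. He should restore 1.2 mM MgCl₂ to every wash and make it the default for stimulation. This matters more than anything else.

2. To justify using less, he should put spare wells through all the handling and the full 90 minutes at 1.2, 0.6, 0.3 and 0.1 mM. He should count attached crypts in marked fields at the start and end, and measure LDH leakage, basal PYY release and the forskolin/IBMX response. He can use the lowest level that matches 1.2 mM on all four.

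3. If every reduction fails, he can try easing the block with modest KCl depolarization, adding equal KCl to controls because it stimulates secretion. GLUTag cells are a poor fallback for PYY.

4. He should include an antagonist alone and with NMDA plus glycine, trying both 10 and 300 µM glycine and allowing for effects in either direction.

5. In each run, he should inspect attachment, spin supernatants before freezing, and calculate 100 × supernatant / (supernatant + lysate) from PYY amounts. An increase alongside cell loss or reduced total PYY is suspect.

6. He should report a negative result cautiously, since most channels remain blocked at rest even in 0.3 mM Mg²⁺.

With no record of attachment, his frozen samples cannot settle the question alone.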